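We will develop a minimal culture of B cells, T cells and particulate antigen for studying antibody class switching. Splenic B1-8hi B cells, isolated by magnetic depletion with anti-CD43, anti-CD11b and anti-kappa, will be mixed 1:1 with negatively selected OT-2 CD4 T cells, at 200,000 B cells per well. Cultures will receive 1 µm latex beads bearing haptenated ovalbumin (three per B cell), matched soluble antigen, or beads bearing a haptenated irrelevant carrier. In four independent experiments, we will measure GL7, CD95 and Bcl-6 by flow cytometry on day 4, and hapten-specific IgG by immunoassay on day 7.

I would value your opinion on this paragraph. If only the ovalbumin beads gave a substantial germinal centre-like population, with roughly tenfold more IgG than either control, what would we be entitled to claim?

The controls are well chosen. Matched soluble antigen tests the importance of particulate form, while the irrelevant carrier preserves beads and hapten but removes cognate T cell help. Could endotoxin in the ovalbumin be driving the response? Provided both forms come from one conjugate batch, the soluble arm shares that exposure, so it is an unlikely explanation for a tenfold gap. Secreted IgG reflects expansion and differentiation as well as switching, so the fold change describes antibody output.

With consistent results across four experiments, you could claim that, at this dose, particulate antigen with cognate help drives a germinal centre-like phenotype and class-switched antibody secretion far more effectively than soluble antigen.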